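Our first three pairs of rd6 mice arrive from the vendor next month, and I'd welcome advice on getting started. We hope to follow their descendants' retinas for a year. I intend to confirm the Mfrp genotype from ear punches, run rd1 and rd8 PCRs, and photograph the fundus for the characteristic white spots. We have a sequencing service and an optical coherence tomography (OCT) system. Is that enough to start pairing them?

Add one amplicon first: Pde6b exon 13. It contains the site of rd10, which your rd1 PCR will miss. This allele is known from just one commercially sourced rd6 colony, so your shipment may or may not have it, but checking is cheap. Two carriers would give you roughly a quarter of pups with no outer nuclear layer by six weeks, spoiling a study of slow degeneration. Even those pups develop white spots.

Sanger sequence the amplicon from all six ear punches and read c.1678 on the coding strand. C/C mice are noncarriers, C/T mice are carriers, and T/T mice are rd10 homozygotes. If any has a T, first try getting a replacement that tests C/C. You can also outcross and select rd6 homozygotes without rd10.

Should genotyping prove impossible, use OCT on the pups at four and six weeks to look for severe thinning or detachment. That won't pick out carriers, so retire both parents of any affected pup.

Pair only rd6 homozygotes clear of rd1, rd8 and rd10, and test later arrivals the same way before they breed.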